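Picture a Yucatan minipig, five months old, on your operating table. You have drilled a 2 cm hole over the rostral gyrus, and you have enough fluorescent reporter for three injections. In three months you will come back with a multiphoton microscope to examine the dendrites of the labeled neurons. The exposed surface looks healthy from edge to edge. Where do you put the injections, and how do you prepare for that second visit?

Put them on the midline side. Centering or spreading them assumes that the hole will keep framing the same cortex. But this skull is thickening and remodeling, while the brain grows little and tilts relative to it. Within one to three and a half months, expect lateral cortex to lie under bone and medial cortex to remain visible. The center is uncertain.

First, protect the surface, because healing dura sticks to cortex and tears it on removal. Make room by tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg. Slide a flat, transparent silicone disk 5–10 mm under the dural edges and glue it to the dura. Loose disks wander, sutures tear through, and absorbable collagen cannot be relied on to prevent adhesions.

Second, inject through the disk, keeping all three sites in the medial half and separating them front to back. Leave room for your objective, and avoid the sagittal sinus and its veins. With a fixed target, you would drill so that it falls medially in the hole. Map each site against the vessels.

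Third, line the hole with a rigid polypropylene ring to limit ingrowth. Keep it separate from the disk, since an attached rim makes insertion traumatic. Close the skin over everything, because pigs rub their heads.

When you return, match the vessels and image the most medial sites first. Is one missing? Follow its vessels to the rim, extend the hole laterally, resecure the disk, and check fluorescence before blaming expression. Is the whole field opaque? Look for a new membrane under the disk, remove it, and replace the disk.

This placement rule rests on limited, qualitative experience in young castrated males, with no established safe margin. Measure site-to-rim distances at both surgeries, and verify the direction for other breeds, ages or skull locations.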